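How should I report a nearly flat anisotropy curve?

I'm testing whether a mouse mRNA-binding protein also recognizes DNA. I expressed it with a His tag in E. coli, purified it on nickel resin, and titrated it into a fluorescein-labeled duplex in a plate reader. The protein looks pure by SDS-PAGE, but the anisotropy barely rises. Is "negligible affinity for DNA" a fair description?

**Best answer:** Anisotropy rises when protein binds the labeled duplex and slows its tumbling, so the signal depends on how much protein is available to bind. Yours may already be occupied by bacterial RNA, which can persist even through SDS boiling and gel purification. A protein stain won't reveal it.

Split your stock and mock-incubate half. Digest the rest for 30 minutes at 37°C, starting with 0.5 units of RNase A and 20 units of T1 per 500 ng protein, then use the lowest dose that works. Titrate both on one plate. Include protein-only wells and duplex with RNase alone at each carryover concentration, as RNase A can bind DNA.

Before believing another flat curve, check that the protein survives a spin in solution, that a stained gel shows no RNA, and that A260/280 is roughly 0.5–0.7 after removing the fragments. If digestion is incomplete or causes precipitation, try anion exchange or on-column 4–8 M urea washes and refolding.

The evidence for masking is limited and gel-based, so let your paired curves decide whether it applies here.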